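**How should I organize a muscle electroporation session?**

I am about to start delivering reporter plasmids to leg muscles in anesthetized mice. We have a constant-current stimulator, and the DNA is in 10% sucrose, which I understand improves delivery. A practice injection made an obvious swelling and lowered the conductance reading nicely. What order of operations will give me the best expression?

Most people would inject, give the DNA a few minutes to spread, and then set up the pulse. Unfortunately, that pause throws away the electrical benefit of sucrose.

At fixed current, V = I/G, so lower conductance means a stronger field. In living muscle the drop is brief, probably because ions move in while the fluid spreads out. Even with a big bolus, expect around 40% of it to vanish in a minute and the rest by five minutes. One minute can cost you roughly half your expression. You will still get far more than with DNA alone, which makes the loss easy to miss.

Work in this order:

1. Measure the uninjected conductance, G_baseline, using your intended electrodes and pulse settings.
2. Get the stimulator armed before any fluid goes in. Allow about twice the baseline voltage, or it may fail to deliver the set current. For example, 45 mA through 0.5 mS needs 90 V.
3. Position the electrodes so they barely need moving. Mounting them on the injection needle is ideal.
4. Inject, center them in the bolus and fire at once. Write down the delay and hold it constant between mice.
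5. Capture voltage and delivered current, then calculate G_pulse = I/V. Your field gain is approximately G_baseline/G_pulse. If conductance is not below baseline, assume you gained nothing and look for slow handling, misplaced electrodes or leakage.
6. Since your rig is new, try waits of zero, one and five minutes in separate muscles, reading both conductance and expression. If you cannot avoid a wait, choose your current from the conductance at that time.

That last check matters because the evidence is narrow, and recovery may vary with tissue, blood flow, volume and electrode layout. Also, don't use a saline injection as your baseline, since saline raises conductance and weakens the field.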